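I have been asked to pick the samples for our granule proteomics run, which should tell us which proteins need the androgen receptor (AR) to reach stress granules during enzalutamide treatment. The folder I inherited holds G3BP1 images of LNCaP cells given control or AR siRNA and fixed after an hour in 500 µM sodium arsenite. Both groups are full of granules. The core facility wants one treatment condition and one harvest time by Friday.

Before booking anything, I need a condition in which AR affects assembly. These images only tell me that both groups can make granules. Above about 100 µM arsenite the knockdown effect vanishes, probably because severe stress overrides a supporting factor, so copying this dose could waste the run.

Enzalutamide should sensitize these cells enough that about 20 µM works. I will give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. I want the lowest dose that gives clear granules in combination while each agent alone stays at background.

Then I need the harvest time. I will compare knockdown with control under that combination at 30, 60 and 75 minutes. Knockdown should only slow assembly, so I expect to harvest at 30 or 60, before the cells catch up. A protein missing then may simply be arriving late.

That window rests on one line and one siRNA, so I will check a second siRNA before committing samples.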